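A hasty reader, finding no calmodulin in a myosin pulldown, would decide that this motor protein does not use it. Yet calmodulin can fill most of the motor's light-chain sites. Washing the captured motor probably removes partners that let go quickly. An inventory taken after washing favours whatever holds on longest.

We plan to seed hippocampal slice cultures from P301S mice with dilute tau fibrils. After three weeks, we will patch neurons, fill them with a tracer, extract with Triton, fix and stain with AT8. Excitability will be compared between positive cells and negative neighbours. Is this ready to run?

The controls are defined by what they lack after a removal step. Since such steps take weakly held material first, they can create that absence themselves.

| Role | Pulldown | Slice |
|---|---|---|
| Removal step | Washing | Extraction |
| Survivor | Tightest binder | Inclusions |
| Possible loss | Calmodulin | Soluble phospho-tau |
| False inference | Not a partner | Unaffected neuron |

If half the controls were as impaired as the positive cells, the measured difference would halve.

In dissociated P301S neurons, extraction can erase widespread seed-induced AT8 staining. Findings are mixed, and unseeded slices can already show diffuse phospho-tau, so here it is a suspicion to test. Fix seeded and unseeded slices in 4% paraformaldehyde without detergent, then permeabilise and stain. If AT8 tells them apart, drop extraction from recorded slices and give diffuse or punctate early pathology its own class. If it is high regardless, identify inclusions by extraction, the conformational antibody MC1 or the dye pFTAA, with no early class. In both cases, check whether inclusion-negative neighbours fire like neurons in unseeded P301S slices.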